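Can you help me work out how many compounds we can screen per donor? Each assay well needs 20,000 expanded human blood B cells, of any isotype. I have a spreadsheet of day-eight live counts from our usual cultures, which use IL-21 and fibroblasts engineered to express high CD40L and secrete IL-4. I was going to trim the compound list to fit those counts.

Your counts arise from division and death, and your feeders influence both. In IL-21 cultures, secreted IL-4 can roughly halve the harvest, with high CD40L worsening survival. You may be trimming compounds unnecessarily.

Since isotype doesn't matter, switch to CD40L feeders that make no IL-4 and supply only IL-21, at about 10 ng/mL. The gain is uncertain across lines and donors, so run several donors beside your current recipe and check that the cells still suit your assay. Then divide the new live yield by 20,000, subtract control wells, and divide by wells per compound.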